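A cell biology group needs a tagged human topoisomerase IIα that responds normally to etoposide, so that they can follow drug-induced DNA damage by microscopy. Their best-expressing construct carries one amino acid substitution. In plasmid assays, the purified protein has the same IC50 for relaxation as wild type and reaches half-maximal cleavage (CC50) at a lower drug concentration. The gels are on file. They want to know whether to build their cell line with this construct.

**1. Do these values justify building the line?**

Not yet. CC50 is relative to each enzyme's own maximum, and etoposide can inhibit relaxation while trapping few cleavage complexes. The construct could be resistant and give little damage to image.

**2. What should they calculate?**

Using matched, comparably active enzymes, they should express linear plasmid as a percentage of input DNA, subtract each drug-free baseline from its saturating plateau, and divide the variant's net value by wild type's.

**3. Which result supports going ahead?**

A ratio near one across replicates does. A collapsed plateau indicates resistance despite the lower CC50.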